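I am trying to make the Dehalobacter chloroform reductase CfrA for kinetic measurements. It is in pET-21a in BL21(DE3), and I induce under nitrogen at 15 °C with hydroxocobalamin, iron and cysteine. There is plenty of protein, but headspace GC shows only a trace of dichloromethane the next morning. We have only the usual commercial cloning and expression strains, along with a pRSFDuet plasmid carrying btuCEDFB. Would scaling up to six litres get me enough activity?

Before scaling up, move cfrA under trc and express it in DH5α, keeping your anoxic induction. This can give many times the activity of T7 expression in BL21(DE3), possibly because cofactor insertion keeps up with synthesis. Cotransform your btuCEDFB plasmid too. Its T7 promoters do not oblige you to use a DE3 host: in DH5α it can roughly double cobalt loading and activity, perhaps through background transcription. Support for this is limited, so compare dichloromethane formed per amount of cells in both hosts with matched plasmids, and test the helper against empty pRSFDuet.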